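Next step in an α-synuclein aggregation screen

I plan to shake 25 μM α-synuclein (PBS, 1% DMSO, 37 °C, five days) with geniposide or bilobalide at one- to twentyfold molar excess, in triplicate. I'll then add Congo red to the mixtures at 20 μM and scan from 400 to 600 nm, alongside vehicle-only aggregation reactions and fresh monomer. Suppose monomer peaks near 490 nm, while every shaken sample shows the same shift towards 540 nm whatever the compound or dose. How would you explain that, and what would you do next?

A shift from 490 towards 540 nm is the expected response when Congo red binds amyloid, and five days of shaking can readily fibrillise α-synuclein. The question is whether anything else could produce that shift or hide inhibition.

The compounds remain present when the dye is added, but neither absorbs appreciably in this range. Geniposide could yield coloured protein adducts if cleaved to genipin, although that is unlikely without a glycosidase. The same shift also appears with vehicle alone and does not vary with dose, so optical interference is a poor explanation. DMSO at 1% is matched and should contribute little.

The buffer does more than hold the pH, because bilobalide's lactones can open at pH 7.4, and substantial loss over five warm days is plausible. This limits the conclusion to bilobalide as it behaves in this incubation. It does not suggest that fibrils were secretly prevented.

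Shaking drives nucleation and fragmentation, so the reactions may have reached a plateau and concealed a delay. Dye saturation could similarly conceal a small decrease. However, with 20 μM dye and only 25 μM protein, strong inhibition should leave more free dye and visibly weaken the shift.

The likeliest explanation is that amyloid formed in every shaken sample and neither compound appreciably reduced its final amount, even at twentyfold excess. The next step is one independent confirmation: pellet the vehicle and top-dose reactions, compare soluble protein by SDS-PAGE, and inspect the pellets by electron microscopy, including a known inhibitor such as EGCG to show that the assays can register a change. If these agree, both compounds should be recorded as inactive under these conditions and the screen should move on. A thioflavin T time course, with a bilobalide stability check, is worthwhile only if delayed aggregation would also count as a hit.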